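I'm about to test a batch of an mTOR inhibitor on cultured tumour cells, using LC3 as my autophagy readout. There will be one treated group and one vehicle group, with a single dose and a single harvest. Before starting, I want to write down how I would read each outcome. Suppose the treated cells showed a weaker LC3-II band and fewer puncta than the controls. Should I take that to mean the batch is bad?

What I see at harvest is the LC3-II that autophagy has produced, less what it has already degraded. A working inhibitor can therefore leave me with less signal. Temsirolimus does this in RCC4 cells: at 40 µM it lowers puncta and LC3-II at 9 hours while S6 phosphorylation is lost, probably because autophagosomes are cleared faster. A drop alone would give me no grounds for discarding my batch.

I need to learn what active drug does in my system, whether its basal autophagy is high or low.

First, I'll get a batch I can trust and run it against vehicle at my own dose and time, each with and without chloroquine. I'll keep the combined exposure short, remembering that temsirolimus and chloroquine at 40 µM each kill RCC4 cells by 18 hours.

Second, I'll blot for LC3-II, phospho-S6 and total S6. I want phospho-S6 gone and total S6 unaltered in the samples without chloroquine, since chloroquine can partly restore phosphorylation. If phospho-S6 remains, I'll look into the drug and dosing before making anything of LC3.

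Third, I'll collect at least three runs of the trusted batch without chloroquine and set limits on its LC3 change relative to vehicle.

Fourth, if I also want to know about flux, I'll add chloroquine for just the last 2 hours and subtract the LC3-II without it from the LC3-II with it. A larger difference under drug than under vehicle supports higher flux. A smaller one suggests reduced formation at that time, though earlier rapid clearance could have used up LC3. This needs the blot, because chloroquine can fill every cell with puncta.

Then I can read my supposed drop. If the trusted batch reproducibly raises LC3, mine fails. If the trusted batch lowers it, I'll accept mine provided its drop is within the limits and it eliminates phospho-S6 with total S6 unchanged.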